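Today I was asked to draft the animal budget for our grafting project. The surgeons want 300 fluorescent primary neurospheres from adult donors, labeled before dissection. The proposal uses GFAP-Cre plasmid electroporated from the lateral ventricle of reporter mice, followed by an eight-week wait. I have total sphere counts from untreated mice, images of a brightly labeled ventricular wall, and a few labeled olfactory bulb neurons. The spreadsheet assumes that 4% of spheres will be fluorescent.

Everything depends on that 4%, and I should expect nearly zero. This route mostly labels the ependymal layer, even with a GFAP promoter, and eight weeks will not fill the sphere-forming pool with labeled cells. The neurons don't reassure me, because electroporated cells can make a few neurons in vivo while producing only temporary clusters of 5-10 cells in culture.

I will budget for tamoxifen-treated GFAP-CreERT2 reporter donors, noting that deeper astrocytes will be labeled too. First I need about three pilot mice. I will set the sphere cutoff in advance, exclude small clusters and passage positives. With p as the labeled fraction of full-sized spheres, the donor count is 300 / (p × spheres per mouse).

The evidence covers only one electroporation protocol and few animals. If the team wants to test ours, I will add three mice, plus parallel animals for sections to verify delivery. Zero positives among N spheres would put the approximate 95% ceiling at 3/N, ignoring differences between mice, and I would drop that route.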